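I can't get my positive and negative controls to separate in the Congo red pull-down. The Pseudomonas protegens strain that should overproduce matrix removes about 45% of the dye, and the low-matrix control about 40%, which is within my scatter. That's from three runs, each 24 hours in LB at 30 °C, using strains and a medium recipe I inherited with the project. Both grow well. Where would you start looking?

I'd start with the growth conditions. LB at 30 °C often gives weak matrix production in pseudomonads, so both strains may be showing only background binding.

Spot 5 µL of each, fresh from the freezer stocks, on 1% tryptone, 1% agar with 40 µg/mL Congo red and no salt. Incubate at 20 to 25 °C for three to five days. Meanwhile, run a cell-free tube with all additives through your usual assay.

- If the overproducer is redder or more wrinkled, the strains are probably fine. Repeat the pull-down in salt-free tryptone broth at that temperature, sampling at 48 and 72 hours. Include the pellicle and wall ring, since pipetting from the broth can leave most of the matrix behind.
- If the cell-free tube loses colour on spinning, precipitation is masking the difference. Make fresh dye in water, check the inherited recipe for added calcium or magnesium, and reduce the salt. Gentamicin can also precipitate Congo red, so if you use it, keep it to the precultures and check plasmid retention at harvest.
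- If the colonies look alike, suspect a mix-up, a suppressor or a missing inducer. Check the genotypes by PCR or sequencing, confirm whether a plasmid needs selection or induction, and return to the earliest stocks.

Normalise bound dye to total protein, because clumping distorts OD600. If the plates separate but liquid cultures still don't, scrape colonies from dye-free plates and run the pull-down on those.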